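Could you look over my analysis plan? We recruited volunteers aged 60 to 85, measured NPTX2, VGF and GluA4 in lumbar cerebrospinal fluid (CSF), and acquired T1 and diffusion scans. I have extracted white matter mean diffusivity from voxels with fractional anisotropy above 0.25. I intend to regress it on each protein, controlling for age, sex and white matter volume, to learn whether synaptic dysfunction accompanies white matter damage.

At those ages, ventricle size varies widely. Large ventricles may dilute proteins while contaminating voxels with fast-diffusing CSF, mimicking your hypothesis despite the threshold and white matter covariate.

Regress ventricular volume on intracranial volume and add the standardized residual to every protein's model in each region, keeping the same volunteers. Report both protein coefficients, their confidence intervals and the attenuation, 1 − adjusted/original.

A stable coefficient indicates independence from ventricle size. Substantial shrinkage makes the association inseparable from enlargement, but doesn't prove artifact, since enlargement also reflects neurodegeneration.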